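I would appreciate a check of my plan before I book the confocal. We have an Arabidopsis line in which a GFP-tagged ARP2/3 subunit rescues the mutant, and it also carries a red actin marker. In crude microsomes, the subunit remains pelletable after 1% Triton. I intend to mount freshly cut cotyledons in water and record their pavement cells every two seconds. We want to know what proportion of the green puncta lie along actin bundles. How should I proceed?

Your cotyledons go under the objective alive and in water, so ordinary live imaging is the right approach. ARP2/3 can be lost when leaves are fixed with aldehydes and then treated with detergent, however well it resists Triton in microsomes. That procedure calls for crosslinking with MBS before and during fixation. Your cells keep their membranes intact, so nothing can wash out, and a crosslinker would only harm them.

1. Mount each cotyledon with a spacer to avoid crushing it, and choose cells with active streaming away from the cut.
2. Acquire the channels sequentially by line at low laser power, so that puncta barely move between colours.
3. Image plants lacking GFP at the same settings to identify autofluorescence and bleed-through.
4. Apply one detection threshold throughout, and divide the number of puncta touching bundles by the total in each cell.
5. Compare that fraction with randomly placed points within the cytoplasm, treating seedlings as replicates.

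Report the result as association, since contact with a bundle does not establish that the complex is nucleating actin.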